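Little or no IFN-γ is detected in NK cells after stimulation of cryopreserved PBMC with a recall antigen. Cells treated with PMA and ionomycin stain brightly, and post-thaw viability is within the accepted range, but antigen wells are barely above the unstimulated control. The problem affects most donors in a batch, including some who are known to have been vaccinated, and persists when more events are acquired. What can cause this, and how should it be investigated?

The likeliest cause is that the NK cells aren't receiving the indirect signals they need. Recall responses depend on IL-2 from memory T cells, IL-12 and IL-18 from accessory cells, and antibody acting through CD16. PMA and ionomycin bypass all of these, so they mainly confirm that the cells can make IFN-γ and the staining works.

Check timing first. Adding brefeldin A or monensin at the start blocks cytokine help, and six hours is usually too short. Stimulate for 18–24 hours, with brefeldin only for the last four to six.

Next, monocytes and T cell help may suffer from delayed processing, freezing or resting in adherent flasks, despite acceptable viability. Check monocyte recovery, and use 0.5–1 million PBMC per round-bottom well. The antigen may also be degraded or underdosed, so titrate a fresh lot. Finally, consider the serum, since FBS supplies no specific antibody. Try 5% autologous or pooled immune plasma, though with influenza antigen, overnight IFN-γ can be largely independent of IgG. That may not hold in every assay, so check it in yours.

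To separate these, test two vaccinated donors with late brefeldin, comparing antigen alone, with immune plasma, and with low-dose IL-12 and IL-18, each with a matching antigen-free control. Stain CD4 T cells for IL-2 too. Rescue by plasma implicates antibody, rescue by cytokines implicates accessory help, and silent T cells suggest poor antigen, presentation or memory.

If nothing works, compare fresh and frozen cells from a recently boosted donor. Check whether weak responders are CMV-seropositive too, since their NK cells can make less IFN-γ to recall antigens.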